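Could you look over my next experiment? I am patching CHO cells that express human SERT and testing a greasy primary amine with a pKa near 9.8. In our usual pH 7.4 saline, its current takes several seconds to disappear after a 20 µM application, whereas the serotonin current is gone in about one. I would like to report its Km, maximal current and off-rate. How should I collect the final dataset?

Collect all of it at external pH 5.5, and measure decay in blocker. Your amine enters cells uncharged, inhibits SERT from within, then seeps out and restarts transport.

Buffer the bath with 10 mM MES, keep a high-potassium, low-sodium pipette solution at pH 7.2, and verify that serotonin's Km stays around 1 µM. Give 5-second applications at −60 mV, normalize to 10 µM serotonin in each cell, and fit I = Imax·C/(Km + C).

Acid largely repairs amplitudes, but rebinding can still prolong the tail. From five to ten times Km, jump straight into 100 µM cocaine at pH 5.5 within 100 ms. Do likewise for serotonin and fit single exponentials.

Your difference may vanish completely. If both decay near 3 s⁻¹, the transporter's return step sets the rate and you cannot quote an off-rate. Persistent slowness supports slow release or a slow conformational change.

Labs have had mixed results with this, so check it with paired buffer washes, and try tenfold more amine to expose leftover permeation.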